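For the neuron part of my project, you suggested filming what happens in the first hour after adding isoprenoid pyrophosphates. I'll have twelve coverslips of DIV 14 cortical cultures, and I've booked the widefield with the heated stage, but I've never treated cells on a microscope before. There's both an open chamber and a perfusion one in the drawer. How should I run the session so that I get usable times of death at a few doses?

Use the open chamber, with one dose per coverslip. Perfusion uses more compound, loses lipid to tubing and adds leaks and bubbles. Allow about 90 minutes per coverslip, so book two days.

Farnesyl pyrophosphate (FPP) needs extracellular calcium to kill but can precipitate with it, so add compound first and calcium last. This may lower the dose needed, but check in your neurons. To model potency in tissue, keep calcium present throughout.

Spend two coverslips practising the addition and comparing both orders, starting around 100 µM. Use eight for vehicle and three doses of one compound, running each once per day in shuffled order, and keep two spare. Try 10, 30 and 100 µM, adjusted after the pilot.

Warm the stage for an hour, aiming for 35 to 37 °C in the bath. Use HEPES-buffered saline with glucose, calcium and magnesium, matched to your medium's osmolality, plus 1 µg/mL propidium iodide (PI). Leak-test with a blank coverslip, then mount the neurons without letting them dry, add 500 µL if the chamber allows, cover and let them settle for ten minutes.

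At 10x or 20x, take phase and PI images of three or four fields every 30 seconds, with low light, fixed exposure and focus lock if available. Record five minutes of baseline, then rinse twice into the same saline without calcium. Remove half the bath and gently replace it down the wall with warm, calcium-free 2x compound containing PI. After ten minutes, gently mix in CaCl₂ to 2 mM (10 µL of 100 mM), noting the frame as time zero. Prepare each dose just before use and check the bath for specks. If the stock is in methanol, dry it down and redissolve it in calcium-free saline first. After an hour, add 0.1% Triton to reveal every nucleus.

Score death as the first of three consecutive frames with nuclear PI above a fixed threshold. Exclude glia and cells positive at baseline, and keep survivors as censored at 60 minutes in Kaplan-Meier plots. You'll need about three independent cultures before testing dose differences.

Run vehicle early, with the same calcium switch, and check an unfilmed field before adding Triton. Damage only where you filmed means too much light, while damage everywhere suggests handling, evaporation, temperature or the calcium switch itself.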